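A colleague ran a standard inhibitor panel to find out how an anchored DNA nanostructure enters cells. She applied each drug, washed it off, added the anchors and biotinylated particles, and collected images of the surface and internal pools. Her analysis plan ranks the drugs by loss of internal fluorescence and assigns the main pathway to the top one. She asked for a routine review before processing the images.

The ranking needs the surface images as well. It currently assumes that all wells bound particles equally, whereas prior exposure to inhibitors can lower binding, including binding through cholesterol or click anchors. She should anticipate decreases in both pools. Her top drug could turn out to be the one that most disturbs attachment.

Three checks on the bench work come first. Each dose should be titrated for its effects on binding and cell condition. Buffer and treatment sequence should be identical across wells, with a fluorescent complementary strand used to compare anchor loading. The stain must also separate the pools: she should fix, saturate exposed biotin with one streptavidin colour, permeabilise, and add a second colour, confirming that cells left unpermeabilised barely pick it up.

The most important revision is to report a pair of numbers for every drug. From background-subtracted signals per cell, she should obtain S, the surface signal divided by its vehicle value, and I, the internal signal divided by its vehicle value. This normalisation is necessary because the dyes differ in brightness. A drug with I well under S probably obstructs entry. A drug that lowers them about equally may only be reducing the supply of attached particles.

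Reranking by I/S would still be crude, as a change in binding need not produce an equal change in uptake. She should vary anchor or particle concentration under vehicle conditions, graph internal against surface fluorescence, and identify the drugs that land below the resulting curve. Those assignments should then be tested with an alternative attachment chemistry, particles without anchors, and a binding assay at 4 °C.

Her report should acknowledge that this binding effect has limited evidence and no established mechanism, and that several of these controls rest on reasoning alone. Other cells, or binding particles before inhibition, could give surface accumulation or a different drug order.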